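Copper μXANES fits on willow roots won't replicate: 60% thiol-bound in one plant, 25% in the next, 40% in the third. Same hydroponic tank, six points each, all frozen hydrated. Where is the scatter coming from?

Most likely it comes from which spots you sampled. Copper binding differs between epidermis, cortex and stele, and six points represent a root poorly. If points vary with a standard deviation of 30 percentage points, each plant mean has a standard error of about 12, enough to explain your spread.

Plot all eighteen fits by plant, tissue, copper counts and distance from the tip. If the plants overlap widely, you have no evidence that they differ. Next time, match positions and tissues.

I'd check three other causes, in this order:

- The beam can reduce Cu(II) even in frozen tissue, and the resulting Cu(I) fits as thiol-bound. Compare first and last scans for growth near 8982 eV. If it grows, attenuate and merge quick scans from fresh spots.
- The fits may be trading similar references against each other. Refit with identical calibration, normalization and standards, then overlay the plant averages. If the spectra match within noise, the difference comes from fitting.
- The roots may really differ in age or health. Suspect this if matched tissues still disagree at low dose, and add plants.

For a dependable figure per plant, grind several roots under liquid nitrogen and collect bulk XANES in a cryostat, ideally on five plants. Adding similar points is no substitute, since those that give clean spectra tend to be copper-rich and can miss the forms in dilute tissue. Use the microprobe points to show where each form occurs.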